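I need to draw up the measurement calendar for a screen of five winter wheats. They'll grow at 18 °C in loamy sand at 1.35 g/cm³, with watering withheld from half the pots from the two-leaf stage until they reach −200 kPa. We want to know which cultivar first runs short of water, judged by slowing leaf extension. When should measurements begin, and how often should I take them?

I'd be dating one cause by the onset of a symptom, during a gradual change that could carry other causes with it. In any such ramp, the symptom starts when the first limit is reached, whether or not that's the limit being watched.

As these pots lose water they'll gain strength. A cultivar that slows early might be reacting to resistance at its root tips, and I'd record it as thirsty too soon. A large one will also dry its pot faster, so dates alone won't do.

This soil, loose as it is, can pass from about 0.3 to 1 MPa over our dry-down. On the way it crosses 0.75 MPa, enough to cut wheat leaf length and tillering with no water shortage. Our order of slowing could therefore be largely an order of sensitivity to impedance.

The calendar must start before sowing, with spare pots to calibrate penetrometer resistance and matric potential against water content. From the last watering, I'll weigh pots and measure leaves daily, giving each reading a value for both stresses. That tracks them but can't separate them, so I'll also book a concurrent run in well-watered sand columns, loaded to 0.75 MPa or left near 0.2, and compare rankings for relative leaf length.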